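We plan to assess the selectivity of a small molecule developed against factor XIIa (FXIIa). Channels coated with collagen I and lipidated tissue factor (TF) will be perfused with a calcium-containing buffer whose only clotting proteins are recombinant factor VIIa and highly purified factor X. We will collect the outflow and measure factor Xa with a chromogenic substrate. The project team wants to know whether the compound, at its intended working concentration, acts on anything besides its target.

This assay will be analysed as an FXIIa-independent control.

That assumption would need care in whole blood. In recalcified human blood at 1,000 s⁻¹, blocking FXIIa removes more fibrin, in absolute terms, from collagen/TF than from collagen alone, so inhibition on TF need not be off-target. Laboratories differ on that result, and anyone perfusing blood should check it locally. Our mixture, however, contains no factor XII. The compound has no intended target in it, and the usual interpretation applies.

1. We will prepare all channels from one batch of TF and choose a collection interval over which factor Xa output is steady.
2. We will run vehicle and a concentration series that extends above the working concentration, matching the solvent throughout. Each condition will be duplicated on three separate days.
3. Channels without TF will define background. Inactivated factor VIIa at 1 µM will confirm that the assay can detect inhibition.
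4. Outflow will be collected into EDTA to stop activation. We will convert initial rates of substrate cleavage into factor Xa concentrations with a standard curve.
5. After subtracting background, we will calculate inhibition as 100 × (1 − treated output / vehicle output) and report it alongside both outputs and their variation.
6. We will also add the compound to preformed factor Xa, and separately to the cleaved chromophore. These controls distinguish reduced factor X activation from direct factor Xa inhibition or optical interference.

A reproducible, concentration-dependent fall that optical interference does not explain will be reported as off-target activity. If output stays within the variation of the vehicle runs at the working concentration, the compound will pass this selectivity test and move to the next protease in the panel.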